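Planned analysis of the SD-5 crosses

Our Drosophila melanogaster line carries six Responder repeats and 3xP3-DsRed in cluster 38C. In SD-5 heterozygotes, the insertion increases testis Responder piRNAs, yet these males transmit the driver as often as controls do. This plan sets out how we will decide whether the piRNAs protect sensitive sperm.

Sequencing counts small RNAs whether or not they function, and a strong marker promoter within a cluster may render them inactive. We will therefore withhold judgment until DsRed is removed by Cre or editing, the deletion is verified by PCR, and drive is rescored. Because this interference is sparsely documented, matched parental and marked males will be scored alongside the decisive marker-free males. We will also seek agreement by boosting RNAs from native Responder. Kipferl loss will count only once replicated sequencing shows that it raises Responder small RNAs in our SD-5 males' testes.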